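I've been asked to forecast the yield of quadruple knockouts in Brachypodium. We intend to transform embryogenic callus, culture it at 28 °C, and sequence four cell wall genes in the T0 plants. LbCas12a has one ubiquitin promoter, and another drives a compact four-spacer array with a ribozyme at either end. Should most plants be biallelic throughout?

The construct leans on a built-in ability to replace outside help. Knowing that a step can happen unaided tells me little about how often the whole process will finish.

Here Cas12a is left to separate its own guides. In stably transformed rice, this layout can leave only a minority of lines fully biallelic, despite the strong promoter. The cause is unknown, labs disagree, and my grass and temperature are different, so I can only suspect that "most" would overpromise.

Self-processing needn't make per-guide ribozymes dispensable. What approaches complete editing in rice is a dedicated Pol II cassette together with hammerhead and HDV ribozymes around every crRNA. I'll assemble that version with our spacers and raise at least 30 independent lines of each design. After sequencing, I'll base my forecast on the fraction biallelic at all four genes.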